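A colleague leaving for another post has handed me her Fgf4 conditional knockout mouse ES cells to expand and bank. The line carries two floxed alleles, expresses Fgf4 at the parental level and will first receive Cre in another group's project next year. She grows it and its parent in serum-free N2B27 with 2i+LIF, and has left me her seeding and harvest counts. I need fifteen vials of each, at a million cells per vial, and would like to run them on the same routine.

Seeing Fgf4 on the label makes me check the genotype against the medium. Cells that lack the gene can proliferate very poorly after long periods in serum-free 2i+LIF, even though the medium already inhibits MEK. That is a practical observation from one genetic background, but for a null line I would act on it. I would use fibronectin, add 10% fetal bovine serum for maintenance and take the serum out at least a day before experiments.

These cells, however, have never seen Cre. Both alleles are intact and Fgf4 is expressed normally, so there is no loss of FGF4 to compensate for. I can treat them like the parent and leave the medium as it is.

Here is what I'll do.

1. I'll keep both lines on their current coating in serum-free N2B27, with our standard 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF, and passage them on the same days.

2. From her most recent entries, I'll work out F, the number harvested over the number seeded. For the freezer record, I'll convert that to a doubling time with t × ln(2)/ln(F), where t is the time between plating and harvest.

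3. I'll use our normal split, checking as I would for any line that it is no thinner than 1:F.

4. Fifteen vials take fifteen million cells, so I'll aim for eighteen million to cover losses. With k passages to go, I need at least eighteen million divided by F^k. Supposing F is 6 and I allow two passages, that means plating half a million cells.

5. I'll log counts as usual, test for mycoplasma, freeze healthy growing cultures and thaw one vial of each later to confirm recovery.

The labels will say that the alleles are floxed and unrecombined. Both lines can start on the shared routine at their next split.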